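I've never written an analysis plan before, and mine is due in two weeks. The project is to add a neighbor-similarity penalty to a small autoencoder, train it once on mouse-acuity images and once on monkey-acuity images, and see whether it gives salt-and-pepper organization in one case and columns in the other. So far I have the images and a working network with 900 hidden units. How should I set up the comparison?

Compare the two acuities across a range of penalty strengths, with several seeds each. The penalty itself encourages columns, so the real question is whether acuity changes how readily they appear.

1. State your prediction, for example that clustering needs a stronger penalty at mouse acuity.
2. Use the same images and field of view, filtered to roughly 0.5 cycles per degree for mouse and 30 to 40 for monkey, then match contrast. Small patches cannot span that ratio, so you may need a compressed series, such as 1, 2, 4 and 8 times blur. Add fixed noise afterward so the network cannot undo it.
3. Arrange the units on a 30×30 grid and keep training identical.
4. Try zero penalty plus five log-spaced strengths, with ten seeds per condition. Each trained network is one sample.
5. Measure orientation preferences with gratings. Your main outcome is the mean cosine of twice the orientation difference between grid neighbors, compared with shuffled positions. Salt-and-pepper means tuned units with chance-level similarity.
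6. Plot that score against penalty for each acuity, with confidence intervals, and test the interaction. Report reconstruction error and the fraction of tuned units, since failed learning can mimic salt-and-pepper.
7. Fit receptive-field centers, check that they progress smoothly across the grid, and repeat the score using neighbors in the image. The grid represents cortex only if it is retinotopic, which your penalty doesn't guarantee. Domains that exist only on the grid match neither monkey nor mouse.

Spend the first week piloting two seeds to find the penalty range and check retinotopy, then fix your choices and use fresh seeds for the real runs.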